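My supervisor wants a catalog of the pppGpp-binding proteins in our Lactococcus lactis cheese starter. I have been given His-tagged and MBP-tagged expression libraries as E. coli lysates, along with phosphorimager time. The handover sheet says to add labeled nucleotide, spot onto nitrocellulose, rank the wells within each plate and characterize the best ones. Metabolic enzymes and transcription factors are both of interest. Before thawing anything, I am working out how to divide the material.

The decision I cannot easily undo is dropping a well, because only the top wells get characterized. That ranking is vulnerable to GTP-binding proteins, which often accept pppGpp. The host's copies add background, and overexpressed copies can spread the scores enough to bury a selective transcription factor. Changing the tag does not remove them.

Cold GTP should suppress their signal, as it scales apparent Kd at a shared site by 1 + [GTP]/Kd(GTP). It would also erase enzymes that bind both nucleotides and belong in my catalog. So both libraries need a full screen with 100 µM GTP and a full screen without it. Repeats get whatever is left.

1. I will try both conditions on a known selective binder, a GTPase and empty vector. Unless the binder stays well separated while the other signals fall, I will adjust the GTP before continuing.
2. I will prepare roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. For each condition, I will add 10 µL to 10 µL lysate, allow 10 minutes at room temperature and transfer about 2 µL to the membrane.
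3. I will convert the images to fractions bound using (inner signal − inner area × outer-ring signal per area)/total signal.
4. To get Z, I will subtract the plate mean and divide by the plate standard deviation, using only library wells from that condition.
5. I will pool the two lists of wells above 2.5, without requiring overlap.
6. I will mark hits found with GTP as potentially selective and those found only without it as likely dual binders. Raw fractions go alongside, because shrinking variation can lift Z by itself.
7. I will confirm entries through binding curves and cold competition on pure protein.

Evidence that this recovers extra proteins is limited, so I will record which screen found each confirmed entry. I also cannot infer selectivity at millimolar cellular GTP from resistance to 100 µM.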